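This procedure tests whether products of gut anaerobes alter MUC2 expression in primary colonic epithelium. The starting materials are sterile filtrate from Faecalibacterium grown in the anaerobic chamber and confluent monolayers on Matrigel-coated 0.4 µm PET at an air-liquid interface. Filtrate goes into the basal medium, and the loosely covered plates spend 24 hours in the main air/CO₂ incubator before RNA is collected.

1. Keep the standard inserts, because the epithelium remains exposed to air. Collagen-filmed 8 µm PET addresses the breakdown that occurs when the apical gas itself is anaerobic, especially during live coculture. Here only the bacterial culture enters the chamber.
2. Dilute filtrate and uninoculated broth equally and match their pH, since broth and acidity can affect expression.
3. Dose replicate wells from each donor, so that comparisons are paired.
4. Inspect the sheets, extract RNA, and normalize MUC2 to stable reference genes to correct for differences in input.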